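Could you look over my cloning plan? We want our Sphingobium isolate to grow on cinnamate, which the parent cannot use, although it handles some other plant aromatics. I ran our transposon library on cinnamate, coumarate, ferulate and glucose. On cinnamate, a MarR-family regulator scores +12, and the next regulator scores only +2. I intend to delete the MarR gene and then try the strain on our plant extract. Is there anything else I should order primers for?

Yes, order them for a second regulator, and build both in-frame singles and the double together.

Your +12 measures enrichment over cells that cannot grow, which even a very slow mutant can achieve. Another repressor may still be restricting part of the pathway, and single insertions cannot show what removing both would do.

To choose it, take all regulators with cinnamate fitness above 1 and t above 4. Prefer one that rises strongly on coumarate or ferulate but not glucose, and lies beside catabolic genes that fall in the same condition. Use homologs and the aromatics your parent grows on to check whether its likely targets complement those of MarR. Your +2 hit could well qualify. Finish the double even if that single does nothing.

Run replicated curves of all three and the parent on each aromatic, comparing lag, rate and final density. Then follow each compound's disappearance from the extract, where cross-induction may flatter a strain.

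Evidence for such pairs is limited, and the enzymes must already be present. Keep a single if it does equally well.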